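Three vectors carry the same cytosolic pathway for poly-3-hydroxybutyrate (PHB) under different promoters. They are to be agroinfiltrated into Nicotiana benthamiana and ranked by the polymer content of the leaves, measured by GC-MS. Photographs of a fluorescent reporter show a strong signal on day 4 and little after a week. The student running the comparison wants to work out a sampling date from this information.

A day 4 harvest could declare all three vectors inactive even if all three work. The reason lies in what each signal measures.

Fluorescence reflects the reporter protein present now. Polymer reflects everything made so far. Ignoring losses, the content at harvest time T is

P(T) = ∫ r(t) dt, integrated from 0 to T,

where r is the synthesis rate. A ranking requires P(T) to exceed the quantification limit. In the cytosol r is small, so P can remain undetectable at peak expression. Harvesting early to avoid toxicity only shortens the integral. We therefore extend T and, because expression fades, deliver the genes again.

1. On day 0, mix pathway and P19 strains equally at a matched OD600 of 0.5 or 1.0. Infiltrate and mark mature leaves of four- to five-week-old plants, with about ten biological replicates per vector and pathway-free controls.
2. **Re-infiltrate every marked area on day 5** with identical mixtures from fresh cultures.
3. **Harvest on day 13**, noting damage and freezing weighed samples of about 100 mg.
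4. Grind, then wash once in methanol and twice in ethanol, each for one hour at 55°C.
5. Heat for four hours at 100°C with 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard.
6. Add 4 mL of 0.9 M sodium chloride and silylate some of the lower phase. Calibrate the ratio of m/z 189 (PHB derivative) to 203 (standard) against pure PHB.
7. Rank only if the reference vector exceeds both the controls and the quantification limit.

The integral also explains why a blank immunoblot at harvest cannot disqualify a vector, since polymer outlasts its enzymes. It does not supply the best dates. These are workable ones, and the separate contributions of waiting and re-infiltrating are unknown, so keep both unless a pilot supports less.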